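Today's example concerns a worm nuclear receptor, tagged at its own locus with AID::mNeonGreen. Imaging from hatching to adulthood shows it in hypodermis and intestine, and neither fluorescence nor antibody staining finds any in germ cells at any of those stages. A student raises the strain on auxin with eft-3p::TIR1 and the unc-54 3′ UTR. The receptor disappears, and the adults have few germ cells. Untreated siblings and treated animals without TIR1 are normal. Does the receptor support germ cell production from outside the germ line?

The germ cells contain no receptor at any point during treatment, and that decides how we read this experiment.

Recall when this driver causes trouble. Although built for the soma, it can also degrade a tagged protein in the germ line, probably through weak TIR1 expression there. For a protein present in both places, you would have to measure it in germ cells and compare germline-only with single-tissue somatic depletion. Evidence for that leak is narrow and laboratories disagree, so check it by imaging whenever your target is shared.

Here, germline TIR1 would have nothing to destroy. We therefore proceed in the ordinary way. Count germ cells in age-matched animals across independent replicates, and compare the treated group with both controls. Somatic receptor is lost, and the defect requires both auxin and TIR1, so we conclude that the receptor acts non-autonomously.

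The student needs no germline driver to say so. To learn which somatic tissue matters, she can next deplete the receptor in hypodermis and intestine separately.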